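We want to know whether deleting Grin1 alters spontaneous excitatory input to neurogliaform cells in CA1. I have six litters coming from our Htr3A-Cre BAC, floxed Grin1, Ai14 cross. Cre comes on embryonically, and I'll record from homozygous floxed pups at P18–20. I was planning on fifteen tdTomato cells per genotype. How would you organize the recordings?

Normally one averages all tdTomato cells as knockouts, but here only about one in four is functionally null. Half retain NMDA/AMPA ratios above 1, whether at P6–11 or P16–21. The near-total loss obtained with Nkx2.1-Cre doesn't transfer to your driver.

Budget thirty mutant recordings for fifteen hypofunctional cells, or sixty for fifteen nulls, and revise these tentative numbers after a pilot. Finish each recording, inhibition blocked, by measuring evoked AMPA current at −70 mV and isolated NMDA current at +50 mV. Analyze ratios below your control minimum separately, keeping the remainder as same-slice controls.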